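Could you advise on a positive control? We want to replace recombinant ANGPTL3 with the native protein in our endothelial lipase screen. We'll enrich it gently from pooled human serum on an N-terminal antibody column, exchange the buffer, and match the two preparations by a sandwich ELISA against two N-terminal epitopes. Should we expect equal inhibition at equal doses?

Matching two preparations by a single readout works only if the same share of each reading is the thing you need. Anything else that registers makes one preparation seem richer than it is. Calipers do this with small tumours in the mouse cheek, where surrounding muscle can supply most of the apparent volume.

In your native preparation, the padding is likely to be full-length monomer. It is the most abundant form in serum, and work with mutants indicates that it cannot inhibit this lipase. Cultured cells secrete mostly trimer. Unless enrichment changes the mixture, expect the native material to look weaker, probably by more than twofold, and you might wrongly blame damage on the column.

Two different epitopes let monomer register even when both lie in the inhibitory domain. Match the doses with an assay that uses a single monoclonal twice, biotinylated for capture and labelled for detection. Check the standard's trimer content by mass photometry. Then run serum over Superdex 200 with and without spikes: the new assay should show one early peak, raised by wild-type protein and scarcely affected by L124A, which fails to trimerise. Once it passes, compare your preparations at equal trimer concentrations.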